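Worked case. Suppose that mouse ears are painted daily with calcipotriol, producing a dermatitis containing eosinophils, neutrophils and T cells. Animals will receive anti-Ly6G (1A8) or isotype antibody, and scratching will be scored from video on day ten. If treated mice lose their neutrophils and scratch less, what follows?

The inference rests on one antigen being exclusive in this particular tissue. Antigens often turn up on unexamined lineages, whose properties are then mistaken for the target's. Thus beads for purifying astrocytes also capture myelin-lineage cells, probably through a shared antigen.

Here, unnoticed eosinophil loss could exaggerate the neutrophil's role in itch. In type 2-inflamed lung, 1A8 can reduce both populations, probably because many eosinophils express Ly6G. In skin this is a suspicion to test.

Stain ear eosinophils from mice not given 1A8 for Ly6G, using a fluorescence-minus-one control. Then compare absolute eosinophil counts between groups, gating without Ly6G. If they fall, add an equally thorough eosinophil depletion that spares neutrophils, such as a verified anti-CCR3 treatment. Until then, conclude only that anti-Ly6G treatment reduces scratching.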